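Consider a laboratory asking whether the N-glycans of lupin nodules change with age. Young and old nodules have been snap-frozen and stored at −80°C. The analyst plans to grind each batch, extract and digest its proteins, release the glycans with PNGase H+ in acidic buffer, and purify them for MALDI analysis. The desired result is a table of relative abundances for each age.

An N-glycan is detected only if its carrier stays in the sample and the releasing enzyme can reach it. In imaging, unfixed plant cryosections can fail, probably because washing removes proteins or dehydration hides their glycans. Imaging therefore defaults to formalin-fixed, paraffin-embedded tissue, dried straight from acidic retrieval buffer to suit PNGase H+. That preference has limited support and laboratories disagree, so anyone adopting it should try a pilot section.

The lupin nodules, however, are ground and extracted. Their proteins are deliberately collected, and the enzyme meets the resulting glycopeptides in solution. There is no section in which anything must be anchored, and crosslinking would only hinder extraction.

The analyst should proceed with the frozen material. Equal amounts of protein are digested, the pH is brought near 2.6 for release, and the purified glycans are spotted with matrix. Each glycan's intensity is divided by the summed glycan intensity, and ages are compared across biological replicates. A known plant glycoprotein, such as horseradish peroxidase, processed alongside confirms that release worked.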